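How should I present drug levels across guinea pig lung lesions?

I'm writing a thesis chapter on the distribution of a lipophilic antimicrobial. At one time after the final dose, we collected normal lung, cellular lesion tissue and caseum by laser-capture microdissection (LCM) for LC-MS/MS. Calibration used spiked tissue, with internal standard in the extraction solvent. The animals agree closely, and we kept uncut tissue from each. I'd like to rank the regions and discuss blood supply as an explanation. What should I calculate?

Best answer: Establish how much drug LCM recovers from each tissue before ranking anything. Recovery can differ severalfold, which is enough to make the highest region look lower than its neighbor. Your spikes never experienced sectioning or dissection, and they don't test the release of bound drug. Animals can also agree closely while sharing the same bias.

1. Go back to the uncut tissue, as everything else depends on this. From each animal, dissect normal lung and cellular lesions, removing the lung around the lesions. Homogenize and assay them conventionally.

2. Measure drug stability in each matrix under your actual working conditions. Limit time at room temperature.

3. Work out LCM concentration / homogenate concentration per animal. Summarize lung and lesion separately as geometric means with confidence intervals. These are your factors, f.

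4. Divide each LCM value by its tissue's f. Equivalently, corrected lesion/lung = raw lesion/lung × f(lung) / f(lesion). Propagate both uncertainties, for example by resampling whole animals and repeating the calculation.

5. If caseum cannot be isolated manually, apply the cellular lesion factor and call it an assumption. Vary it over a plausible range to see whether the ranking survives.

6. Graph LCM and homogenate results by tissue, with and without correction. A persistent pattern of mismatch suggests that one factor per tissue is insufficient. Tell readers which numbers were adjusted.

7. If you later add time points and plasma data, fit everything with dC/dt = k × (R × Cplasma − C). C is the tissue level, k the equilibration rate constant and R the tissue-to-plasma coefficient. Homogenates follow C, while LCM samples follow f × C.

The evidence for this effect is limited and its cause is unsettled, so rely on your own factors. You can skip correction if the methods agree. Remember too that whole lesions only approximate the regions you captured.

Should the stored tissue prove unusable, write that the drug reaches the regions where you detected it and that their relative levels are unresolved. Leave the blood supply argument until you have recovery evidence.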